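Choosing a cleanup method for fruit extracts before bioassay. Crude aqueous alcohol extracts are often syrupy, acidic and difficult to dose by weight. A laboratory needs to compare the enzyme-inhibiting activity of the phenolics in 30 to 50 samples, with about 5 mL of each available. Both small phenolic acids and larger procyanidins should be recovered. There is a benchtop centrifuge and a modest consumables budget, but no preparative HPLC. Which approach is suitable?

Use solid-phase extraction on polymeric reversed-phase cartridges, such as Oasis HLB or Strata-X (200 mg), which remove sugars and fruit acids while retaining phenolic acids better than C18.

1. Centrifuge, evaporate the alcohol below 40 °C, and acidify to about pH 2.5.
2. Condition with 5 mL each of methanol and 0.1% aqueous formic acid.
3. Load slowly and wash with 10 mL of the acidified water.
4. Elute with 5 mL methanol, then 5 mL 70% acetone for larger procyanidins.
5. Combine, dry, redissolve in DMSO and dose by tissue equivalents.

First check recovery with one gallic acid-spiked sample, and assay a cartridge blank. Protein can survive alcohol extraction, at least from apple, and may itself inhibit enzymes, so confirm by SDS-PAGE that one eluate per fruit type is free of it before crediting the phenolics.

C18 is adequate if the most polar acids are dispensable. Batch adsorption on washed XAD-7HP is cheaper, but less reproducible at this scale.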